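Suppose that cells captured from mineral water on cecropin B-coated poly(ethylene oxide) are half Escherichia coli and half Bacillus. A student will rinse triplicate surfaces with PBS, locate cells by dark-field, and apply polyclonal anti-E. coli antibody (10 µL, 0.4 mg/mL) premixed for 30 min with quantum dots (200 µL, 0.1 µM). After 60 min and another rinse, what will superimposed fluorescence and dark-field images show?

Start with the label. You have 4 µg of antibody, about 27 pmol of IgG, and 20 pmol of quantum dots, giving roughly 0.1 µM of each after mixing. I take these to be dots made to couple to your antibody, since simple premixing relies on that. At about 1.3 antibodies per dot, some dots will carry none and some antibody may remain free. Free antibody could occupy sites without lighting them up, but it would need to greatly outcompete the conjugate to hide a cell. That is unlikely at this ratio, with many surface antigens per bacterium and an hour to bind.

Next, the conjugate could end up on Bacillus or on the cationic peptide coating. To cause misidentification, it would have to survive rinsing and make Bacillus nearly as bright as specifically labelled E. coli. Bacillus lacks the lipopolysaccharide and outer membrane antigens that dominate recognition, and its negatively charged wall offers little attraction to typical neutral or anionic dots. The poly(ethylene oxide) also limits background adsorption. Some stray spots are plausible, but they should be distinguishable from whole labelled cells. A Bacillus-only surface would set the threshold.

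Finally, the cells have to remain in place and recognisable. Cecropin B may damage E. coli membranes, but antibody binding doesn't require viability, and the envelope antigens should remain. The first rinse removes loosely held cells before they are located, so later losses should be modest. Score only cells still visible in dark-field after the last rinse.

You should therefore see roughly half of the dark-field cells coinciding with clear quantum dot fluorescence, sometimes patchy or concentrated around their outlines. Those are the E. coli. The other half, the Bacillus, should scatter light but show little or no fluorescence, with a few isolated fluorescent specks elsewhere on the surface.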